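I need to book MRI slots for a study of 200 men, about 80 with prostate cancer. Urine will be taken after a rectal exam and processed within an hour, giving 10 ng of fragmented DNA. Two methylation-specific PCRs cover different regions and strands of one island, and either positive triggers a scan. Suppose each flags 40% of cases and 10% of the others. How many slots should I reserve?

Most people would worry about urine spoiling in transit, but processing within an hour largely settles that.

My total depends on how far two tests overlap when both draw on a tiny pool of molecules. Tests that need different rare templates can miss different samples, even though they report the same underlying state. Here, breakage and bisulfite conversion give each assay its own templates. If I assumed that they flag the same men, I would book for 32 cases and 12 others, and would likely run out at 44.

Such urine assays often find substantially different patients despite the exam, probably because of this sampling, so I'll start from independence. For cases, that gives 32 + 32 − (32 × 32)/80, or about 51. Keeping 0.7 of the gain, to allow for shared tumor shedding, leaves about 45. False positives also pile up: 12 + 12 − (12 × 12)/120 is about 23, discounted to about 20.

I'll book 65 slots and ask for an option on 74, the independence total. The 0.7 rests on little evidence, so I'll revise the booking from the overlap in our pilot specimens.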